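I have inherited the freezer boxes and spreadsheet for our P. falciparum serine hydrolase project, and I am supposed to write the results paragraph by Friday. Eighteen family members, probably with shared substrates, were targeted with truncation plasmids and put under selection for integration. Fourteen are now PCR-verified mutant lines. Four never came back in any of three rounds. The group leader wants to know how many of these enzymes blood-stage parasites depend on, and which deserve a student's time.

I should enter those four as "Undetermined (no integrants recovered)" and count none as essential yet. Three rounds sound persuasive, but each reused the same plasmid against the same locus, so any technical obstacle came along too.

How many blanks would I get anyway? At around one per six dispensable genes, eighteen targets give three. Four is unremarkable. That rate is shaky, so I'll check our records for targets known to be dispensable.

Calling that rate f and the essential fraction p, a blank is essential with probability p / [p + (1 − p)f], assuming essential genes always fail. If redundancy puts p near 0.05, I get only about 25%.

First I'll hunt for verified knockouts, keeping transposon scores in their own column. The student can take whatever remains into DiCre, confirm excision and, if detectable, protein loss, and follow about four cycles beside mock-treated cultures. Only a halt in proliferation earns "Essential". Anything that keeps multiplying joins the fourteen as "Dispensable in vitro", with its growth rate noted separately.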